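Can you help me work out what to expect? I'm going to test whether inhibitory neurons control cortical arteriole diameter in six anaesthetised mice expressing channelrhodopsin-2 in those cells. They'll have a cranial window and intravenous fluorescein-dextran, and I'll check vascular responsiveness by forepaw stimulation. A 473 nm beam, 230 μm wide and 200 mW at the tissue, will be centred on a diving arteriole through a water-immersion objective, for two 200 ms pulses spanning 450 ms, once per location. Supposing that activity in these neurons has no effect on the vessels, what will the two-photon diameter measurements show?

The number I'd look at first is the light dose. Putting 200 mW into a 230 μm spot gives about 5 W/mm², hundreds to thousands of times what channelrhodopsin needs, and your two pulses deliver 80 mJ. You are also aiming it down a column of haemoglobin, which absorbs strongly at 473 nm.

Tissue takes roughly 4 mJ to warm one cubic millimetre by one degree. If even half your light is absorbed within that volume, the rise is roughly 10 °C, and more near the vessel. Heat diffuses only a few hundred micrometres in half a second, so blood flow and immersion water will soften that rise without abolishing it. Arterioles respond to a few degrees of warming, and blue light can relax their smooth muscle without any opsin at far lower powers. Using each location once limits cumulative injury, but does nothing about the first response.

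The beam also excites your fluorescein. The resulting flash can saturate the detectors, so gate them and discard those frames. That artefact is brief, and bleached plasma is quickly replaced, so it would not explain a diameter change lasting seconds. Photochemical injury to the wall is possible at this dose, however.

Even if the neurons have no effect, I would not expect a flat trace. You will most likely see a light-driven dilation starting within a second or so and lasting several seconds or longer, which could pass for neurovascular coupling. The hottest sites may instead show spasm, leakage or failure to recover. Forepaw stimulation only shows that the vessels can respond, so it cannot separate these causes. Reduce the power to around a milliwatt or a few, run the identical protocol in opsin-negative littermates with the same dye, and choose a dose that drives the neurons while leaving control vessels unchanged.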